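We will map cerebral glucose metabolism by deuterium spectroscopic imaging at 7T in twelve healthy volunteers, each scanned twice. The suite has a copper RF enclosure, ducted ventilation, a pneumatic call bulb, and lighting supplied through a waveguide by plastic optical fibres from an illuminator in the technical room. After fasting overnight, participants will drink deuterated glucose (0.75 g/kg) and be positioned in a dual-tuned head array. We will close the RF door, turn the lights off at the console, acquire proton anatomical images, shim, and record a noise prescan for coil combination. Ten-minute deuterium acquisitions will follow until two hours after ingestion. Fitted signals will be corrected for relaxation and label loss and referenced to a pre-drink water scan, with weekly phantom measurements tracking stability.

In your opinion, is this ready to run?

Deuterium resonates near 46 MHz at 7T and its signals are weak, so interference could spoil the spectra while leaving the proton images clean. Electronics inside the enclosure would be the main suspects, particularly anything that changed state after the noise prescan. Your illuminator is outside, however, and plastic fibres provide no conductive path through the waveguide. The call bulb is pneumatic, and you record noise with the door closed and the lights already off, so the prescan should represent the acquisition conditions.

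The water reference deserves thought because participants are positioned after drinking, which implies repositioning since the baseline scan. That can alter coil loading and sensitivity at each voxel. With the same head in the same array, coarse voxels and anatomical images for alignment, I would expect modest added scatter, which your repeat visits will capture. Taking the reference before the drink also avoids the larger error of normalising to water that is gaining label.

Setup will cost you the earliest part of the uptake curve, but oral glucose is absorbed gradually, and labelled glutamate and glutamine build over roughly one to two hours. Your dose and window therefore suit metabolite mapping. Absolute flux estimates would need a blood input function, but you have not proposed those. Darkness may lower visual cortex metabolism or encourage dozing, although it is a reasonable resting condition and is the same at both visits.

Finally, saturation and loss of deuterium to water would bias concentrations, and you correct for both. Field drift could broaden the lines, but the shift in hertz is about 6.5 times smaller than for protons, and ten-minute blocks can be fitted separately. The phantom covers slower hardware changes.

I think this is ready to run as planned. I am fairly confident that none of these risks is large enough to undermine the maps, with repositioning the likeliest contributor to technical variation between visits.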